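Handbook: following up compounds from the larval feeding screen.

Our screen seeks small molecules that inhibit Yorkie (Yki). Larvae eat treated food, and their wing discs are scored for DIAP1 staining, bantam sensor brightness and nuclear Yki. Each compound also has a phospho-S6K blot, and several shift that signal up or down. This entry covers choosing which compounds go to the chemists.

Advance a compound as a Yki inhibitor only if it lowers Yki transcriptional reporters.

1. Flag compounds that shift phospho-S6K, because altered TOR signaling can make all three imaging scores misleading.
2. Test fj-lacZ, ex-lacZ and a minimal Yki-responsive diap1 enhancer reporter against vehicle. Use all three, since ex-lacZ can miss modest decreases, and include Yki knockdown to prove sensitivity.
3. Set aside hits that lower DIAP1 and brighten the sensor but leave reporters steady. High TOR can reduce DIAP1 and bantam without detectable Yki loss. Both oppose apoptosis, so their agreement may reflect a shared death response.
4. Retest compounds rejected for increasing nuclear Yki. In the pouch, low TOR makes Yki more nuclear and less phosphorylated while its output falls.
5. Settle conflicts by chromatin immunoprecipitation from 150–200 discs per condition. Include IgG, unrelated-locus and Yki-knockdown controls, because normal diap1 enrichment is just two- to threefold.
6. Check that unrelated genes hold steady, to exclude general toxicity. The TOR patterns rest on limited evidence, so verify each compound individually.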